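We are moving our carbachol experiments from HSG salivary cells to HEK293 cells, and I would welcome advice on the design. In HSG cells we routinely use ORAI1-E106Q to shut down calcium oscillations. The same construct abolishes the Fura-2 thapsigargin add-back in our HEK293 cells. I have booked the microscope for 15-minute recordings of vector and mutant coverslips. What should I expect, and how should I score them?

The change of cell line matters most here. E106Q largely stops carbachol oscillations in HSG cells, yet HEK293 cells may continue, more slowly or in smaller numbers. The likely, though unmeasured, cause is a trickle of calcium that the add-back cannot resolve.

Add a third group with no entry, either ORAI triple knockouts or vector cells in 5 µM Gd3+. Without it, you cannot tell how near the mutant comes to full block. Run all three in one session in 2 mM Ca2+, after adjusting carbachol so that most vector cells oscillate. On some mutant coverslips, add 5 µM Gd3+ once spiking is established. Loss of spiking points to residual entry. End the others with thapsigargin to assess maximal entry cell by cell.

Count repeated spikes returning to baseline as oscillation, five minutes at 25% or more of the first peak as a plateau, and one spike or none as nonresponse. Give all three fractions per coverslip, plus frequency among oscillators, because weaker entry can shift plateau cells into the oscillating class.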